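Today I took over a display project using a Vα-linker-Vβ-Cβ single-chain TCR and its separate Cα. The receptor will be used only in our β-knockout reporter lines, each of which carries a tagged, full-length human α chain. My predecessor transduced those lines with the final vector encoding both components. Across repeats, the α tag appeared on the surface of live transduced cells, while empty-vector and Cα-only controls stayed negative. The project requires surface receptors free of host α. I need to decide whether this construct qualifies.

The usual test puts the single chain beside an α in cells lacking β and treats surface rescue as mispairing. Its flaw is that α has nowhere else to go. If the receptor were destined for ordinary T cells, their β chains would occupy much of that α, and I would want to see the signal survive both β and the intended Cα before rejecting anything.

Our destination, however, is the very set of β-knockout lines that was tested. The final vector already supplies Cα at its working level. No competitor is missing from the assay that would be present in use, and adding β would model cells we will never work with.

I can therefore read the staining at face value. I will check the live-cell gates and compensation, then compare the tag signal with both controls in each line. If those routine checks hold, the construct brings host α to the surface despite its own Cα. I will report that it fails our requirement in its present form.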